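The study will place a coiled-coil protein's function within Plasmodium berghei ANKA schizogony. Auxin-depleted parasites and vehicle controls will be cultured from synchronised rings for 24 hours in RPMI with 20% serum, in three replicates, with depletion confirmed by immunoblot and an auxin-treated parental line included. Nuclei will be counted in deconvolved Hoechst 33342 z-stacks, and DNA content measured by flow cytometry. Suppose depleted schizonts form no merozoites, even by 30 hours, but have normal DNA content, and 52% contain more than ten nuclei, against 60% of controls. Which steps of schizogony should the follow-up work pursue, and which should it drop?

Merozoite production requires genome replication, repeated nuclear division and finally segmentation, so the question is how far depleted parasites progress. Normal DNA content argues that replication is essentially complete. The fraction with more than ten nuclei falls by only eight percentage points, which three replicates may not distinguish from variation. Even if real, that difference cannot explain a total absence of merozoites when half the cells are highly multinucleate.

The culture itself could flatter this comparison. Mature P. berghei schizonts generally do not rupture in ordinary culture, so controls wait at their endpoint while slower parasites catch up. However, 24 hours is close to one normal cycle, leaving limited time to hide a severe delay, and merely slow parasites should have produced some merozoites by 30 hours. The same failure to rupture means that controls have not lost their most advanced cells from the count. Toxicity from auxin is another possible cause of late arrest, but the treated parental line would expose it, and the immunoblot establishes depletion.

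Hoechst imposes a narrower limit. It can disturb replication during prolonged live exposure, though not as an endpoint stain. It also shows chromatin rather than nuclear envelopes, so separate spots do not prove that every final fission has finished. Would the results look any different if that fission had failed in nearly every cell? Plasmodium keeps its envelope intact during mitosis, so chromosome sets could move apart and be resolved as separate spots while still sharing a nucleus. DNA content would be normal, many cells would exceed ten spots, and no merozoites would form. Those are exactly the observations, so they cannot distinguish failed final division from failed packaging of finished nuclei. Studying only the budding machinery would risk assigning the protein to the wrong process.

Both final nuclear division and segmentation should therefore stay under investigation. DNA replication and bulk chromosome segregation can be dropped, as can egress and invasion, which lie beyond the arrest. The spots should be recorded as Hoechst foci, with nuclear bodies counted separately on Giemsa smears of the same cultures. A shortfall of bodies confined to depleted parasites would point towards failed division, whereas normal counts by both stains would favour segmentation. Neither stain shows the envelope itself, so the final placement needs an envelope marker or electron microscopy.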